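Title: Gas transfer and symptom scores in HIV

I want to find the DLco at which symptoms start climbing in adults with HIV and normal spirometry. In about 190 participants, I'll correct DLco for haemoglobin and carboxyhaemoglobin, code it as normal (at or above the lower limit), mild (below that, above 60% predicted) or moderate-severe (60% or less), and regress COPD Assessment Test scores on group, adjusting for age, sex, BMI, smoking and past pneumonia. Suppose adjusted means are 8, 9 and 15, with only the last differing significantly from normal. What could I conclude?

Your question is about where a curve bends, but the model estimates only three averages, with boundaries chosen in advance. Any rise it detects has to appear at one of those boundaries, so we should ask whether quite different curves could produce 8, 9 and 15.

They easily could. Symptoms might stay flat until 50% predicted and then rise steeply, with a few very impaired people lifting the bottom group's mean. They might instead start rising near 70%, with most of the mild group sitting above that and diluting the increase. A gradual curve with no distinct threshold would also fit. The small first step and large second one hint at curvature, but their sizes depend on how far apart the groups' actual DLco values lie. The resulting uncertainty could span roughly 20 percentage points, which is enough to defeat your aim.

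The nonsignificant mild result doesn't establish a flat stretch either. Assuming a score SD of about 7 and 50 to 100 people per group, the one-point difference would have a 95% interval of roughly minus 1.5 to plus 3.5. That includes the two points usually considered clinically meaningful.

You could conclude that, among adults with HIV and normal spirometry, those with DLco at or below 60% predicted average about seven points higher than those with normal DLco after adjustment, a clinically substantial association. You couldn't conclude that symptoms start climbing at 60%, or that mild impairment is symptom-free. To look for the onset, keep corrected DLco continuous, fit a restricted cubic spline with three or four knots and the same covariates, and compare it with a straight line. If there is a bend, estimate it by segmented regression with a confidence interval. With 190 participants that interval may be wide, and there may be no threshold to find.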